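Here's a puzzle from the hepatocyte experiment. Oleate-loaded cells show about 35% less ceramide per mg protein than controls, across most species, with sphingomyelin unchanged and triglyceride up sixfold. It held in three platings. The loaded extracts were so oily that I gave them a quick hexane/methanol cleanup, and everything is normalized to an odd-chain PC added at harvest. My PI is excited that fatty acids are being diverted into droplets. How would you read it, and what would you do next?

I wouldn't call it diversion yet, because the cleanup could produce this result. Ceramides of all chain lengths can leave with the hexane, while sphingomyelin and your PC standard stay behind. Just a few percent water in the methanol can cause a drop this large, and an oily extract may add to it. If only loaded extracts were cleaned, all three platings share that bias.

- The quickest test is to run a control extract with and without cleanup, using the same methanol as before and including a portion with triolein added to match the loaded cells. Look for ceramide in the hexane.
- Then repeat with labeled C16 and C24:1 ceramides added at harvest, treating both groups identically. Use water-free methanol, or a measured 2% water if too much fat carries over, and back-extract the hexane. Or simply dilute and skip cleanup.

If the decrease survives, diversion is plausible, and tracing labeled palmitate into ceramide and triglyceride, with and without oleate, would test it.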